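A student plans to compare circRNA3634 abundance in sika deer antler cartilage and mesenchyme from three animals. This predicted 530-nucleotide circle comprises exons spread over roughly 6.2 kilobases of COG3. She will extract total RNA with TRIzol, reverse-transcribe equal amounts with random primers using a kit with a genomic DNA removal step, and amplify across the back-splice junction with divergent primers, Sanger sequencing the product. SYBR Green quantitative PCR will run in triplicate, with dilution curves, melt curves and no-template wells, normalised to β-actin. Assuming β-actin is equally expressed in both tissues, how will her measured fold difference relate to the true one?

The measured ratio will follow the true one if the signal comes from the circle and each molecule yields, on average, the same amount of amplifiable cDNA in both tissues. Random primers suit an RNA without a poly(A) tail, and divergent primers point away from each other on ordinary COG3 mRNA and genomic DNA, so neither should give the junction product.

One concern is that, without RNase R treatment, a linear molecule carrying the same junction would also be counted. Trans-splicing or template switching during reverse transcription can produce such molecules, and sequencing alone does not prove circularity. To distort the comparison, however, they would have to supply a substantial share of the signal, and that share would have to differ between tissues. A sequence joining the predicted exons exactly at their splice sites argues strongly against template switching, and trans-splicing is generally much rarer than back-splicing. RNase R resistance would strengthen the identification but is unlikely to change the ratio.

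A second concern is rolling-circle reverse transcription. On a circle of only 530 nucleotides, the enzyme can go round more than once and copy the junction repeatedly, perhaps inflating apparent abundance by roughly a few-fold. That would matter for absolute copy numbers or a circular-to-linear ratio. Here, the same circle is copied by the same enzyme from equal RNA inputs, so the factor should be similar in both tissues and cancel. The 6.2-kilobase genomic span has no bearing on this, because the introns are absent from the mature template.

With β-actin equally expressed and the dilution curves confirming comparable amplification efficiencies, her measured fold difference should approximate the true one in both direction and size, within ordinary qPCR error. She can calculate it as 2^-ΔΔCt, pairing cartilage and mesenchyme within each animal.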